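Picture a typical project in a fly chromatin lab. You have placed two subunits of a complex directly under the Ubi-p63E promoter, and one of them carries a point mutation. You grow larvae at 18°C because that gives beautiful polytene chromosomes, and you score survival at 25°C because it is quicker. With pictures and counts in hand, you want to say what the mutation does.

Before you answer, ask which animals had more protein. Many of you will say neither, because cooling slows both synthesis and breakdown. Those who use GAL4/UAS will pick the warm ones. Yet with Ubi-p63E it can be the cool ones, as it is for MSL1 and MSL2 expressed together from 86Fb. Our knowledge stops at one genotype and one site, and the size of the rise is uncertain. Treat it as a provisional expectation for similar constructs, and do not apply it to other promoters.

Why care? Because a faulty protein can often do its job if there is enough of it. Your pictures may show the mutant at a more forgiving dose than your counts do.

So grow one genotype in both incubators, and collect the sex, stage and tissue you actually assay. Blot for both subunits, and give wild type a lane, since you may be overexpressing even at 25°C. Do not expect one subunit to hold the other in check. MSL1 stabilizes MSL2, for instance, so raising one can lift both.

Next, run twofold dilutions to turn band intensity into amount. Divide each signal by its loading control, then divide the cool value by the warm value. Call that R. Repeat with separately reared batches and put a confidence interval on log R. An interval above zero supports a rise. If R sits near one, dose probably does not separate your assays.

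Should you need the mechanism, measure the transgene's RNA, try an unrelated reporter with that promoter and site, and repeat the blot with the partner transgene removed.

Finally comes the step your conclusion depends on. Compare mutant and control at identical temperature and copy number, and confirm your key result with staining and survival from one incubator. Only then should you explain the counts with the pictures.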